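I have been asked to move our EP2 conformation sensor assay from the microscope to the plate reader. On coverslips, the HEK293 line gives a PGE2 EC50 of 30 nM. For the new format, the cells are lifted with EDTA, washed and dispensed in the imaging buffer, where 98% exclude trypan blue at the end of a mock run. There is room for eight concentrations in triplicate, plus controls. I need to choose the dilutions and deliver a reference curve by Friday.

I will centre the series on the existing 30 nM value and run an ordinary concentration–response curve.

I would plan differently if the cells were being permeabilized or broken into fragments. Prostanoid receptors can then lose affinity, even with an unamplified sensor in the same buffer, and for membranes I would allow for an EC50 about 10 to 30 times higher. Laboratories do not all agree on that effect, so it would need checking against whole cells. But my suspended cells exclude trypan blue right through the run. Their plasma membranes are intact, as they were on the coverslips, and moving the range upwards would only cost me points at the foot of the curve.

Here is the work in order.

1. I will prepare final PGE2 concentrations of 1, 3, 10, 30, 100, 300, 1,000 and 3,000 nM. With a Hill slope of one, the fractional response is A/(A + EC50), where A is the agonist concentration, so these should cover about 3% to 99% of maximum.
2. I will keep solvent and cell number equal across wells, adding vehicle wells for drift and cells without sensor for background.
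3. I will record a baseline, add agonist and read until the signal is steady, giving the low doses time to equilibrate.
4. After subtracting background, I will calculate each well's change in emission ratio and correct it for the vehicle response.
5. I will look at the raw amplitudes and confirm that the top two doses level off before normalizing.
6. I will fit the EC50 and slope, then repeat on separate days with fresh cultures.

I expect a value near the microscope result, within normal assay variation. I will report it as the EC50 for intact cells in suspension, with no correction factor.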